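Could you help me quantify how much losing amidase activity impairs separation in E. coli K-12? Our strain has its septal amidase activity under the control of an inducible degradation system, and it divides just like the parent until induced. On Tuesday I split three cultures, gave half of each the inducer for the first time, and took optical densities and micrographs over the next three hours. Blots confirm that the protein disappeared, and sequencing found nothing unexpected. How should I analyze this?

Most people would simply compare induced and uninduced cultures, and here that is right. Extra work is needed when a mutant has been propagated without its amidase, since roughly five passages can soften the defect despite a clean genome. Your cells first lost the enzyme during Tuesday's measurements, so they have no such history.

Calculate growth rates from log optical density, remembering that chaining affects light scattering. Count cells per chain at each time, including clumps, and compare each induced culture with its untreated half. Report the distributions against time since induction, with the three cultures as replicates.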